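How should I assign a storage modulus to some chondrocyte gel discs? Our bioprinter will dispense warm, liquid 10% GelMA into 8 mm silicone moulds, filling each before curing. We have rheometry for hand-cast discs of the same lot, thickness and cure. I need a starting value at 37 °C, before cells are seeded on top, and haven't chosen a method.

Reusing figures across fabrication methods is risky if the method changes the material, since the estimate stays anchored to the original. Chemists likewise overpredict pesticide losses on copper granules from experience with powder, probably because the surface areas differ. GelMA printed into a gelatin microparticle bath can be over sixteen times softer than its casting, probably because incorporated particles melt out.

Your ink never meets a bath, though. It pools in a mould and cures there, so these discs are castings, with the printer serving as a pipette. Use your existing cast modulus without a correction, and report its usual scatter and test conditions.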